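Whatever we attach to a molecule adds size, charge or stickiness, and can change the interactions that we hoped to observe.

The A2A adenosine receptor illustrates the importance of position. With a bulky tag inside the cell, it binds blocking drugs normally but responds poorly to activating ones, probably because its signalling partner is hindered. The same tag outside leaves that response intact.

Peptide fibers illustrate the importance of the carrier. Label two building blocks with different dyes, and their apparent mixing can change when the assignment is reversed. Each block is probably disturbed in its own way, so consistent labelling does not guarantee a fair comparison.

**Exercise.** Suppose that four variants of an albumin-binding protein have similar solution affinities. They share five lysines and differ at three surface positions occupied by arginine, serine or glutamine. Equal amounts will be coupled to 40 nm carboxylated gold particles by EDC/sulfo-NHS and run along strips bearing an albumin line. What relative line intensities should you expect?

**Solution.** Four different carriers receive one large label, which may impede them unequally. The particle corresponds to the receptor's tag, since its position matters, and the variants correspond to the building blocks. Similar affinities therefore need not give similar lines. A faint or missing line could be misread as lost affinity, although we cannot predict which variant, if any, will show it.

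Sharing lysines does not mean coupling alike. On liposomes, a few substitutions elsewhere can remove the signal from a functional protein, probably by changing the amount attached and its orientation. That evidence is narrow, so gold needs its own check.

Random coupling leaves no single label position to swap. Instead, give each variant the same Avi-tag distant from its binding face, biotinylate with BirA and remove free biotin. Titrate onto one batch of streptavidin gold and compare equal loadings, including albumin-free strips. A line lost through coupling should return. If it stays absent, test the uncoupled tagged protein before blaming the substitutions.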